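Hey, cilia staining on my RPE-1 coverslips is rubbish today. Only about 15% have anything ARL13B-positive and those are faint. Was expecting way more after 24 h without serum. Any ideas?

My bet is the staining, because poor ciliation alone should give you fewer cilia that are still bright. You'd normally expect around 60 to 80% after 24 h without serum.

I'd suspect the antibodies first, especially an old aliquot or reused dilution, so make up fresh primary and secondary. Next is fixation, since ARL13B is membrane-associated and methanol or too much detergent can weaken it. Use fresh 4% PFA for 10 minutes at room temperature, then 0.1% Triton for 5 to 10 minutes, block in 3% BSA and leave the primary on overnight at 4 °C. Wash gently and don't let the coverslips dry.

The quickest way to tell is to co-stain a spare coverslip for acetylated or polyglutamylated tubulin, alongside one from a batch that worked if you have it. You can also restain one of today's if you have a free channel and can soak it off the slide. Plenty of tubulin-positive cilia with weak ARL13B points to the staining, whereas few with either marker points to the cells. Before that, take a quick z-stack of today's slide, as cilia often sit above the plane where the nuclei look sharpest.

If it is the cells, the usual reasons are low density and leftover serum. Start starving at 80 to 90% confluence, rinse two or three times with serum-free medium, and include a 48 h coverslip. Lots of Ki-67-positive nuclei would tell you that they haven't left the cell cycle. If dense, properly starved cells still won't ciliate, test for mycoplasma and thaw an earlier passage.

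If the cilia are there and ARL13B stays faint, you can still score this experiment using acetylated tubulin, ideally with a basal body marker such as pericentrin, while you replace the antibody.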